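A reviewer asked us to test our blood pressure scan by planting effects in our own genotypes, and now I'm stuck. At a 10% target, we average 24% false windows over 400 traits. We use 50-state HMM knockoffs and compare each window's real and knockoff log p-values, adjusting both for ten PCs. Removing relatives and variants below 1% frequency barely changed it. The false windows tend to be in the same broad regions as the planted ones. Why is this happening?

Your HMM knockoffs probably miss some LD, which can happen even with 50 states and common variants. Null windows then tag planted variants better than their knockoffs do, and marginal p-values reward that. Ten PCs won't remove this local correlation.

To check, retest null windows with the planted variants as covariates. If real windows go from mostly beating their knockoffs to winning half the time, that supports leakage. Otherwise, look for unequal handling of real and knockoff tests. Also confirm that no window containing a planted variant counts as false.

I'd switch to KnockoffScreen's sequential regression generator, which models local LD directly and lets you keep your tests. Alternatively, try window scores from a joint lasso on real and knockoff variants, letting causal variants absorb their neighbors' signal. Rerun the simulation with knockoff+ to validate the generator and score together, and if inflation persists, use group knockoffs on larger LD blocks and report loci. Then redo the blood pressure scan. If you can't, call the 10% target nominal and report the simulated 24%.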